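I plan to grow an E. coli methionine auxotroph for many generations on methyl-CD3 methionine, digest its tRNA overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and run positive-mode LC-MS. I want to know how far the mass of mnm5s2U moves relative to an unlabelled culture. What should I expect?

You are exposing an unusual residue to a lengthy treatment, and such treatments can change part of a sample into something else. Heated fluorine-18 labelling, for instance, can scramble the handedness of amino acid esters. Your enzymes can release some mnm5s2U as an unidentified product 154 Da heavier, lowering the free peak despite good spike recovery and little remaining dinucleotide.

That misleads only when the answer depends on how much nucleoside you recover. Yours depends on its mass, and the molecules released normally still carry their label.

Use your usual digest. The side chain's methyl group comes from methionine through S-adenosylmethionine, so expect a gain of 3.019 Da, from m/z 304.096 to 307.115, at nearly the same retention time.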